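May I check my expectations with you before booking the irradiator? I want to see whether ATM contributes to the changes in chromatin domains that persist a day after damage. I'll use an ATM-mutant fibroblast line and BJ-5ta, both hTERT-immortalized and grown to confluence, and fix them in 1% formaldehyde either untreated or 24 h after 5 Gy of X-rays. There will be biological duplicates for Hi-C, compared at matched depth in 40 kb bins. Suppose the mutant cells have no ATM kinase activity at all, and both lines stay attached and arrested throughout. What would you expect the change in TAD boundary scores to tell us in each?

A boundary score measures how depleted contacts are across a position relative to its surroundings. Subtracting each line's untreated score from its irradiated score removes its baseline folding, and since both stay arrested, cell-cycle redistribution won't drive the difference. ATM signals from double-strand breaks and phosphorylates cohesin subunits, so it has a plausible route to altering boundaries.

Could immortalization explain a different response? Both lines carry hTERT, so that is a poor candidate. Using one mutant line matters more in principle, since donor background travels with the genotype. But background would have to alter the radiation response itself, and complete loss of a central damage kinase is the likelier cause. That limits how firmly you word the attribution, but wouldn't stop me booking.

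So BJ-5ta tells you what normally persists at 24 h, and the mutant tells you how much of that happens without ATM activity. If ATM drives the change, I'd expect a reproducible shift in BJ-5ta, plausibly towards stronger boundaries, with little or none in the mutant. A smaller shift would suggest a partial contribution, and equal shifts would suggest ATM is dispensable. A larger mutant shift could reflect unrepaired breaks.

Compare those changes at matched boundaries, against the spread between duplicates. If the mutant fails to respond, that supports ATM dependence, and an ATM inhibitor in BJ-5ta would be the natural confirmation.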